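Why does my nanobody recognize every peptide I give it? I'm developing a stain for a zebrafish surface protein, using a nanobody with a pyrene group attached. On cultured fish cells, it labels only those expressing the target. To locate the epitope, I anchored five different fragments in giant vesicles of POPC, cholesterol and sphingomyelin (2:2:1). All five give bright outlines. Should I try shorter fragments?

Shorter fragments won't help if pyrene is binding the lipid. Bare cholesterol-rich bilayers can capture aromatic conjugates that cells exclude, probably through their sugar coat.

Make peptide-free vesicles with 0 to 5 mol% DSPE-PEG2000. At your staining concentration, measure rim intensity over background on at least 20 per level. Take the lowest level matching pyrene-free nanobody, likely around 3 mol%, and remap your fragments in that mixture. A real hit should disappear when its key residues become alanines. These amounts come from a single Fab, so trust your own titration.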